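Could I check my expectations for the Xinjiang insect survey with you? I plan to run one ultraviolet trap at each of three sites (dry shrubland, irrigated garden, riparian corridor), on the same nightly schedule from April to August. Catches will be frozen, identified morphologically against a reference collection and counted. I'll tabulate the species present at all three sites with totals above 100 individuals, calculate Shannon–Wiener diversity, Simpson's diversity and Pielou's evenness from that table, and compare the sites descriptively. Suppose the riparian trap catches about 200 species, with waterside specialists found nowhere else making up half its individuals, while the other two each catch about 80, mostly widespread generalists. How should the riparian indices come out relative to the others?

Let's put what the traps catch beside what reaches the table. We start with 200 riparian species and about 80 at each other site. Requiring presence at all three leaves at most 80, and requiring more than 100 individuals might leave roughly a few dozen. The riparian site loses at least 120 species and at least half its individuals, including every specialist. The other sites keep much of their catch, because generalists are what the filter selects.

How much does that change the indices? For a rough illustration, let's make species equally abundant within each site. The full catches give Shannon values of ln 200, about 5.3, and ln 80, about 4.4. If 25 species survive the filter, every site has the same ceiling of ln 25, about 3.2. Real, uneven catches will give lower values, but the richness difference has been removed entirely.

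All we have left is how evenly individuals are spread among the same common species. Simpson's index normally tolerates losing rare species, but here we discard half the riparian catch and rescale the rest, so it is distorted too. Pielou's evenness becomes Shannon divided by the same constant at every site, so it simply repeats the Shannon ranking.

We should therefore expect no riparian advantage from its extra species. Its indices will probably look broadly similar to the others, and could be higher or lower depending only on the balance among shared generalists. One dominant generalist could put the richest site last. To compare the habitats, we should calculate the indices from each site's complete species counts and keep the shared table as a separate description of common insects. Riparian Shannon diversity should then be highest, and Simpson's diversity probably will be too, while evenness could still go either way.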